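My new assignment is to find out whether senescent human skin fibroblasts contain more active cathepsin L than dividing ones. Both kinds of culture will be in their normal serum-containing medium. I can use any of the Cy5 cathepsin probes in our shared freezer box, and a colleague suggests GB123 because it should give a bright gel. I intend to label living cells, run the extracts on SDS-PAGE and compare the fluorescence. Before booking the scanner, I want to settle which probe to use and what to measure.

Brightness is only useful to me if it comes from the enzyme. GB123 is fluorescent all the time, and in human glioblastoma cells grown with serum it produces a prominent band at about 66 kDa that survives the denaturing gel. GB125, the version with an inert amide where the warhead should be, produces it as well. The band looks to be serum albumin, and it is no evidence of protease activity. If I added up a lane containing it, I would be crediting cathepsin L with background.

Fibroblasts are a different system from the one where this is known, so I will check my own cultures without assuming they are clean.

It helps that I only need cathepsin L. The quenched probe GB119 remains dim until reaction with its target releases the quencher, and L is its main target. It leaves a faint 66 kDa band in the glioblastoma cells, so even with this probe I should measure a band and not a whole lane.

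Here is the order of work.

1. I will label dividing and senescent cultures with GB119 in their usual medium.
2. On sister cultures, I will use GB123 and GB125 under matching conditions and run those extracts next to each other. Anything intense in both lanes gets marked as background.
3. For each active probe, I will include cells pretreated with a cathepsin inhibitor.
4. After loading equal protein, I will locate cathepsin L well below 66 kDa and make sure that its band is lost in the pretreated cells.
5. I will draw my measurement box around that band only, then divide the senescent value by the dividing value, using the same probe for both.

If someone later asks about cathepsin B, I will read its individual band in the GB123 lanes, because GB119 labels little or none of it in cultured cells. For the question I was given, I am going with GB119 and the cathepsin L band.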